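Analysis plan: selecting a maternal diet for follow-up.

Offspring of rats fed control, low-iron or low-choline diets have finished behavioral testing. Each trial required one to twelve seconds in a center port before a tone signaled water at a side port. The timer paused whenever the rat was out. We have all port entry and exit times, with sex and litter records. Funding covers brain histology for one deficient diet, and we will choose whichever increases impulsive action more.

A ranking based only on early side-port entries could select the wrong diet. It misses canceled responses, which are several times more frequent and may reveal differences that completed responses do not.

After filtering sensor flicker blind to diet, we will classify pre-tone withdrawals as initiations (quick returns without a side-port visit) or false alarms (early side-port entries). Both will be primary outcomes, calculated per rat as events divided by trials, excluding correction trials. We will compare diets separately below and above four seconds, accounting for sex, litter and repeated measures. Selection will rest on both outcomes, particularly at long holds.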